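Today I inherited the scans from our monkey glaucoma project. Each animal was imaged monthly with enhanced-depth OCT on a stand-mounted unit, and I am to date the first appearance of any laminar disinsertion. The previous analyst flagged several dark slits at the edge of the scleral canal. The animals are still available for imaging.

My instinct is to trust a slit that recurs monthly. But our unit detects just one polarization component, and sclera is birefringent. Intact tissue could look dark at every visit, through successive B-scans and en face. I cannot assume a rate for this in monkeys, so I need to test each slit.

I will arrange dense volumes on a polarization-diversity system, check that its reference powers are balanced, and export both complex channels. First I must recover each slit in |E1 + E2|², which behaves like our unit, or I might simply be looking in the wrong place. Then I will display that slice as |E1|² + |E2|². If the slit closes in this polarization-independent view, it was an artifact. If it stays open with no shadow over it, and the en face pair agrees, I have grounds to trace it back through the archive.

Could I just tilt the beam? A change would raise suspicion, but that check is unvalidated, and no change would prove nothing. Any slit I cannot test goes down as a suspected disinsertion, with our device named and birefringence artifact explicitly not excluded.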